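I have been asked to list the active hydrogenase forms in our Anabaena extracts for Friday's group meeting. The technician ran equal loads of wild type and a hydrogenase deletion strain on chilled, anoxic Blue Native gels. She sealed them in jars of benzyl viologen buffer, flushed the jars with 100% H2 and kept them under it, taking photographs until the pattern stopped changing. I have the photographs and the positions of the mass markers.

Could this list come out too short? That is a risk when a gel is stained in an anaerobic chamber's atmosphere, because a few percent hydrogen can leave even a major complex without enough substrate or reactivation to show. These jars, however, held pure hydrogen throughout, and staining continued until nothing new appeared. That shortage did not occur, so I have no reason to request another stain. I will read the final photograph as usual, listing every wild-type band absent from the deletion lane with its apparent mass.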